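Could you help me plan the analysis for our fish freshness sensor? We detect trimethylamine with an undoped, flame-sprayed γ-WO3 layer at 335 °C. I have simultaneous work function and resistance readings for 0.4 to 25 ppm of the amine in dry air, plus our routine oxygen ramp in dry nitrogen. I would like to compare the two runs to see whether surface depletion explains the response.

Base your conclusion on the amine run's own slope. Fit ln(R/R_air) = Δφ/(mkT), taking kT as 52 meV. A straight line with m around one agrees with depletion control, though it cannot exclude proportional dipole changes.

That run can be well behaved even when the oxygen ramp turns non-monotonic, as it can on your oxide, perhaps because oxygen adsorbs molecularly. Comparing against such a ramp would misassign the amine's shifts. Use it only if oxygen raises both readings reversibly and ln R tracks φ linearly. Otherwise, present it without a trend line.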